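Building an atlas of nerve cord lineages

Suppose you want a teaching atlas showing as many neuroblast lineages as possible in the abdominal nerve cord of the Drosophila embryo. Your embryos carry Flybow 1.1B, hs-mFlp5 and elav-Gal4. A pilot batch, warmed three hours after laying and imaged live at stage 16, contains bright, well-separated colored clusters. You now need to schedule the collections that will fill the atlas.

Repeating the pilot would leave late-delaminating lineages, about a fifth of the total, poorly represented. The color switch appears to occur once a neuroblast has left the neuroectoderm, so one early pulse does not serve all neuroblasts equally.

Divide one-hour egg collections, made at 25°C, between two schedules. Shock each cohort once on sealed agar plates in a 37°C bath, starting with 28 minutes and adjusting until clones are separable.

| Cohort | Shock | Hold at 14.5°C | Recovery at 25°C |
|---|---|---|---|
| Early | Stages 5–8 (2.5–3.5 hours) | 16–18 hours | 5.5 hours |
| Late | Stage 11 (6–7 hours) | 20 hours | 2 hours |

Image at stages 16–17. Illustrate early lineages from the early cohort, because they have already produced several progeny by stage 11.

Switching often follows the first division, so many clones lack their oldest neurons. Identify them by position and surviving axon paths, and annotate omissions against dye-labeled references.

This timing is inferred from clone recovery, and some lineages may never appear. Keep a tally by cohort, and move the pulse toward the delamination time of any scarce lineage.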